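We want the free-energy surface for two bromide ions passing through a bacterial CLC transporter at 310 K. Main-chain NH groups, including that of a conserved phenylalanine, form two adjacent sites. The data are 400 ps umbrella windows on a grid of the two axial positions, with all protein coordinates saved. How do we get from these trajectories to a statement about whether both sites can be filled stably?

Let z denote both ion positions. WHAM estimates W(z) = −kT ln P(z), assuming every other coordinate equilibrates. But a side chain's rotamer s can alter its ion-binding backbone without touching an ion, as with F357 in CLC-ec1. Each rotamer therefore has its own surface Wₛ, and P(z) = Σₛ P(z,s).

When flips are rare, each window weights these terms by its history. This can erase a minimum while histograms still overlap. A crystal starting point offers no protection, because the preferred rotamer depends on occupancy.

Within one rotamer, however, P(z,s)/P(z₀,s) = exp{−[Wₛ(z) − Wₛ(z₀)]/kT} for reference positions z₀. Writing P(z₀,s) = pₛP(z₀) and summing gives, up to a constant,

W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT}.

We thus need separate surfaces and their weights.

1. Identify s by plotting every site-lining residue's torsions window by window. Look for infrequent or occupancy-dependent flips.
2. Obtain each Wₛ, which is the essential step. Apply an identical dihedral restraint in all its windows, just strong enough to stop flipping. Bias each ion separately at 0.5 Å spacing with 20 kcal/mol/Å², and solve WHAM for each rotamer alone.
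3. Sample the torsion with zero, one and two ions held in place, using 10° spacing and 20 kcal/mol/rad². Stiffen the windows if barriers go unsampled. Profiles started from different rotamers must agree.
4. Verify that an occupancy stabilized by a rotamer shifts the torsional profile toward it.
5. Present the surfaces as conditional, with unrelated zeros. To combine them, remove the restraint's within-basin bias, obtain pₛ by integrating the normalized torsional Boltzmann distribution at z₀ over each basin, and apply the formula.

The combination is standard statistical mechanics, but its performance here is not established. You can check it by biasing the torsion as a third coordinate.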